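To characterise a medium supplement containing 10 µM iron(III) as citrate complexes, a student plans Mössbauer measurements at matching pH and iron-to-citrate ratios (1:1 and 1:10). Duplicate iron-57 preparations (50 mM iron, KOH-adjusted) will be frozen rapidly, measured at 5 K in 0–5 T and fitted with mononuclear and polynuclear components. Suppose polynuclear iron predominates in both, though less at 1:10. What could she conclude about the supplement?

The comparison depends on whether matching pH and iron-to-citrate ratio also matches the chemistry. Her samples contain 50 mM iron and the supplement contains 10 µM, a 5,000-fold difference. Assembling dimers and trimers depends on absolute concentration. For a simple dimerisation with other conditions fixed, a sample with 90% of its iron in dimers at 50 mM would have only about 2% in dimers at 10 µM. That is only an illustration, but it shows that the gap is easily large enough to reverse which form predominates.

You also can't assume that dilution makes everything mononuclear citrate. Total citrate falls from 50 or 500 mM to 10 or 100 µM, leaving much less free ligand to stabilise the bis-citrate complex and compete with hydrolysis. Near neutral pH, particularly at 1:1, some iron may instead form hydroxide colloids. Clusters from a concentrated stock may also persist for a while after dilution, so preparation and age matter. Rapid freezing and applied-field fitting help her identify what is in the concentrated samples, but neither bridges this gap.

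She can conclude that polynuclear iron predominates in the frozen 50 mM preparations and that extra citrate shifts it towards mononuclear forms. She cannot conclude that the supplement is mostly polynuclear. Soluble citrate clusters may well be much less important there, with mononuclear iron more plausible at 1:10 than at 1:1, but the actual balance needs separate evidence. Since conventional Mössbauer is impractical at 10 µM, I would suggest a dilution series down to her sensitivity limit, interpreted with a speciation model that includes hydrolysis. She could then test the actual supplement for colloidal iron by ultrafiltration and iron analysis, bearing in mind that filtration won't separate monomers from small clusters.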